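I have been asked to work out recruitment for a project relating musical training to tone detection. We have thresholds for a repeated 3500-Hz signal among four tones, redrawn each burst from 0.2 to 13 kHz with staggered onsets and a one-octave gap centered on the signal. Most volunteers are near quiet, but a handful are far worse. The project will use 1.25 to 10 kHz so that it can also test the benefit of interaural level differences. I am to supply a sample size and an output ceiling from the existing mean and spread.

First I need a baseline for the new range, because neither the old mean nor the old spread is likely to carry over. I will pilot an energetic reference, with four tones at the usual level and timing, all within a third of an octave of 3500 Hz. That is my first estimate of the narrow-range, co-located threshold. Until I have it, I will budget for a rise of about 20 dB, with starting levels and a safe ceiling above that.

Why so much? Excluding the gap, the range shrinks from about five octaves to two, so density gives 10 log10(5/2), or 4 dB. But our good listeners do well because they hear the signal as separate from the masker. Three octaves of random tones surrounding it can largely remove that advantage, even though the gap stays.

This also affects recruitment. I will express everyone's threshold relative to quiet. The best listeners could worsen greatly and the worst very little, which would compress the very differences we hope to relate to training. I must reconsider both the variance and the plausible effect before calculating power.

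The pilot should interleave both ranges in the same people. I will also match tones per octave, using five broad-range tones against two narrow-range tones, to distinguish bandwidth from density.

For the spatial benefit, I will subtract separated from co-located thresholds within each range, then check whether anyone with little release was already near quiet. I should not promise a large benefit, since a high-frequency masker can mask strongly and still yield little release.

The evidence behind 20 dB is thin, and practice or listener differences may account for some of it. I will mark the ceiling as provisional and give the sample size once the pilot shows our own shift and spread.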